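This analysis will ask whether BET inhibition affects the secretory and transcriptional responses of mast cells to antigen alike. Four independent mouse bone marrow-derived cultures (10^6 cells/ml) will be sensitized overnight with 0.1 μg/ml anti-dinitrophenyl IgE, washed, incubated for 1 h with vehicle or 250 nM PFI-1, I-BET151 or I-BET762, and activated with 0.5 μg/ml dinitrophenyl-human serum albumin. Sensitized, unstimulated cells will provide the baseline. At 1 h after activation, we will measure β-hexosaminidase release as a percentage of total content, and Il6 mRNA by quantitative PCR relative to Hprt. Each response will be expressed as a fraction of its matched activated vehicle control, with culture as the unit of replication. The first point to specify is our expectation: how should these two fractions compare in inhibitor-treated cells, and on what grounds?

Let's draw two arrows from the cross-linked IgE receptor. One runs through Syk and calcium to the fusion of granules already loaded with β-hexosaminidase, which takes minutes and needs no transcription. The other runs to new Il6 transcription, where BET proteins bind acetylated chromatin and promote elongation. Our inhibitors act on the second arrow, and one hour of pretreatment should barely deplete the proteins needed for the first.

Could we simply be killing the cells? To explain a substantial fall in Il6, we would need widespread injury within two hours at 250 nM. That is unlikely, since BET inhibitors generally affect survival over much longer exposures. Injury would also tend to disturb enzyme release, while normalizing to Hprt largely accounts for cell loss. Hprt mRNA itself should be stable enough over this interval.

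We should also ask whether the dose is sufficient. It is modest, particularly for the weaker PFI-1, so inhibition may be partial and unequal across compounds.

We therefore expect the β-hexosaminidase fraction to stay near 1 and the Il6 fraction to fall clearly below it, probably most with the two I-BET compounds. Releasing stored mediators does not require BET-dependent transcription, whereas full Il6 induction does.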